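Read hastily, a nearly flat thioflavin T curve says that an amphipol polymer stops amyloid-beta forming fibrils. In fact fibrils can be abundant under the electron microscope. The polymer possibly coats them, leaving the fluorescent dye nowhere to bind.

My other reading was on histidine-tagged proteins with positively charged peptides attached. They can yield little from a nickel column despite being there in the extract. A hidden tag is one candidate explanation, and sticking to other proteins is another. Both times, it takes an independent look to separate "not bound" from "not there".

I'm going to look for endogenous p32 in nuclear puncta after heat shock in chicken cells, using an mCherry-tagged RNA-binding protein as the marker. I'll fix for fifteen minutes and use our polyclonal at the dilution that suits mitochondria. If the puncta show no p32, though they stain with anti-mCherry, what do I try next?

I would be holding a negative from a binding assay with no independent view of the target, and covered sites give that result just as absence does. My antibody is the dye, and the punctum might be the coating. Trying harsher heat shocks could waste weeks on recruitment that was already happening.

A p32 antibody can fail in puncta while succeeding in nucleoplasm and cytoplasmic clumps, though nobody knows why. Anti-mCherry reaching its own target doesn't exclude that. My independent view will be GFP on p32, with the mitochondrial targeting region, about 75 residues, deleted. I'll heat-shock those cells and stain identically in far-red, checking that diffuse fusion is recognised. If green puncta go unstained, I'll record recruitment as undetermined, vary fixation or antibody, and repeat this control.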